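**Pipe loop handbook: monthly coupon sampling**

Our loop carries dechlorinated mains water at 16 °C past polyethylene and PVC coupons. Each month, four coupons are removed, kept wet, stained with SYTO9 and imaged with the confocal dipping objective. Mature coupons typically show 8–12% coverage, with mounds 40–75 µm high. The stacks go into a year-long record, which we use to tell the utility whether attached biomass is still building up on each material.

1. **Set staining conditions on the most mature coupon.** Increase concentration or incubation until mound interiors stop brightening, with a sterile coupon as the background control. Mounds as small as ours can stain only superficially, probably through poor dye penetration.
2. **Cut every sampled coupon in two, and image one half.** The other provides the essential check, because images can show no change while cells increase severalfold. Replicate images share this fault.
3. **Recover the biofilm from the second half.** Sonicate for about three minutes in filtered, dechlorinated water, then scrape, rinse and combine the liquids. This releases cells buried within mounds.
4. **Measure cells and ATP.** Use flow cytometry with SYBR Green I alone for total cells and with propidium iodide for intact cells. Intracellular ATP is total ATP less that in a 0.1 µm filtrate. Multiply concentrations by combined volume and divide by the area sampled. Take both measurements, since clumping, sonication damage and extracellular DNA can bias counts.
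5. **View the largest mounds in XZ and YZ every month.** Projections conceal unlit centres. Low coverage is no reason to skip this step, because the biomass is concentrated in the mounds.
6. **Calculate biovolume per area.** Multiply foreground voxels by voxel volume and divide by imaged area. For hollow mounds, record this as a lower bound, then repeat with outlines filled in each slice. Give both values, as dark centres can be real cavities. Neither filling nor stronger staining is an established fix, so validate them against the counts.
7. **Compare trends before reporting.** When mounds are hollow and only biovolume is flat, report growth from counts and ATP, using images to describe structure. Without these checks, mark a flat curve inconclusive. Do not substitute maximum height, which follows cell numbers poorly, or derive a conversion factor, because matrix and cells vary independently.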